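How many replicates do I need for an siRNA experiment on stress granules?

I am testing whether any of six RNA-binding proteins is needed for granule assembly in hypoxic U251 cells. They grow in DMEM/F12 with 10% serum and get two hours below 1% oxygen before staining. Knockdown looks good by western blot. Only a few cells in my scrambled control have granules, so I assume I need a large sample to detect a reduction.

Try to raise your control response before calculating a sample size. DMEM/F12 supplies about 0.5 mM sodium pyruvate, which can block granule assembly under hypoxia. If assembly is already blocked, even an essential protein will look dispensable, and extra replicates will help very little.

Transfect as usual. An hour before gassing, wash all wells, including the normoxic ones, into pyruvate-free high-glucose DMEM containing glutamine and your 10% serum. Draw off half the volume just before the two-hour exposure. Flush for ten minutes, reflush halfway, and fix as soon as the chamber opens.

This behavior has not been widely tested, so first check it with scrambled siRNA. Compare DMEM/F12, the new medium, and the new medium with 1 mM pyruvate restored, at both oxygen levels. You want a clear hypoxic response with negative normoxic wells. Suppression by the add-back would identify pyruvate as the cause.

Start with triplicates of at least 100 cells per condition, counting cytoplasmic foci positive for TIAR and G3BP2. Then size the knockdown experiment from that baseline and its variation between replicates.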